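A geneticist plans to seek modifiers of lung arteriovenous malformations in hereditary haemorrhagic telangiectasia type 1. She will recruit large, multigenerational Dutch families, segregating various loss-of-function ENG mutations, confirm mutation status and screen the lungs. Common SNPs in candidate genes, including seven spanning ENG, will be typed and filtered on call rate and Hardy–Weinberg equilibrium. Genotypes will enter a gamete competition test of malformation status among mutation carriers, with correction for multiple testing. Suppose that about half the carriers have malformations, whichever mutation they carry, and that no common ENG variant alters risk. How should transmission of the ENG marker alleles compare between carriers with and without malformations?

I start with what every carrier has inherited: a mutant ENG copy and the marker alleles around it. Recombination within the gene is rare, so in each family those alleles travel with the mutation. Among carriers, transmission from a heterozygous carrier parent will therefore be far from fifty-fifty.

Could that hitchhiking look like a modifier? It could if I examined only people with malformations against Mendelian expectation, or counted non-carriers as unaffected, because I would be rediscovering the disease locus. But she is contrasting malformation status among confirmed carriers, and both groups received the mutant haplotype. To separate them, that haplotype would have to predict malformations, for instance by tagging a more severe mutation. Here the risk is about half whichever mutation is carried, so that route is closed. With similarly sized groups, the shared excess transmission should cancel in the contrast, and different mutations on different backgrounds may dilute it further.

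Then I consider the other copy, inherited from the parent without the disease. In a haploinsufficiency disorder, a variant that changed its expression could plausibly matter. But no common ENG variant alters risk under the stated assumptions, so these alleles should fall into the two groups without preference.

I therefore expect ENG marker alleles to be transmitted about equally to carriers with and without malformations. Alleles on a family's mutant haplotype will be overtransmitted to both groups alike, while those from the non-carrier parent will follow ordinary Mendelian proportions in both. The test of malformation status should show no association for any of the seven SNPs after correction, apart from the occasional chance result.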